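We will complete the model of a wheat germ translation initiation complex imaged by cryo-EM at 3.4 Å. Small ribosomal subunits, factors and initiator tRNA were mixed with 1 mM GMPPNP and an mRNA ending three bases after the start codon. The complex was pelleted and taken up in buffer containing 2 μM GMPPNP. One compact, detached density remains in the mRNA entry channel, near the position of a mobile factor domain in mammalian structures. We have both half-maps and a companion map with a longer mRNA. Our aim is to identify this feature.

GMPPNP will be the first candidate. The short mRNA leaves stacking surfaces and basic residues exposed, and nucleotide taken up there during assembly may survive pelleting. Relying on the final buffer and the mammalian model would overlook this and favor a functional explanation.

1. We will tabulate all reagents at their peak concentrations, dropping none because of dilution. The final level is approximately C = C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. An illustrative 2% would give 22 μM instead of 2 μM. We will not exclude binding using C/(C + Kd), since neither equilibrium nor the affinity is established.

2. We will mark the channel positions that a longer message would fill and locate the feature relative to them.

3. We will size it against a nucleotide in the same map. GMPPNP is about 0.5 kDa, while a 70-residue domain is about 8 kDa and should show secondary structure. Should the feature prove domain-sized or joined to a chain, protein or RNA will take priority.

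4. Otherwise we will fit GMPPNP, even if its intended pocket is already filled, looking for a stacked base and phosphates beside basic residues or magnesium. Other additives and ions will follow. Each will be refined against one half-map and scored against the other.

5. We will consider the mammalian domain only after checking that this particular segment is conserved in wheat.

6. We will compare the two maps at matched resolution, expecting a stray nucleotide only where the channel is empty. Assembly with the analog omitted or replaced will be the direct test. This matters because the evidence for such retention is tentative and its frequency is unknown.

7. A sound fit will be reported as consistent with GMPPNP, probably acquired during assembly at 1 mM, with no mechanistic claim. Ambiguous density will stay unmodeled.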